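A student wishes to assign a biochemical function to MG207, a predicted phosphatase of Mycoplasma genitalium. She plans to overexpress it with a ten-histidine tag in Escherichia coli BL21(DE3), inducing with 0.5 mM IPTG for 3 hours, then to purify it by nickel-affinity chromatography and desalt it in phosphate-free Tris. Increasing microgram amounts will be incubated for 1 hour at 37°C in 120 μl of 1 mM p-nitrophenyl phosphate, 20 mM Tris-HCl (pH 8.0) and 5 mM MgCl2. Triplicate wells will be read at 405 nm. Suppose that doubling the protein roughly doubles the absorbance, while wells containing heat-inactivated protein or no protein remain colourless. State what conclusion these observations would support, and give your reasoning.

Colour that scales with protein and disappears on heating shows that a heat-labile catalyst is hydrolysing p-nitrophenyl phosphate. The colourless controls exclude spontaneous hydrolysis and make catalysis by buffer components or leached nickel implausible. If the assignment nevertheless proved wrong, the likeliest cause would be the purification, because a co-purifying E. coli phosphatase would also scale with dose and be inactivated by sufficient heating.

The amount needed can be estimated. An absorbance of 0.5 in this volume corresponds to roughly 10 nmol of product in the hour. An efficient phosphatase could make that with about 5 to 10 ng of enzyme, or a few tenths of a percent of a preparation used at a few micrograms. A clean gel would therefore not strictly exclude it.

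However, the obvious candidate, alkaline phosphatase, is strongly repressed in ordinary phosphate-sufficient medium and has no particular affinity for nickel resin. The periplasmic acid phosphatases work poorly at pH 8, and most cytoplasmic phosphatases are much slower on this substrate, so they would have to be substantial contaminants. A ten-histidine tag also permits stringent imidazole washing. Provided that the preparation is dominated by full-length MG207, contamination is a much less likely explanation than activity of the protein already predicted to be a phosphatase. An empty-vector preparation or an active-site mutant would strengthen the attribution, particularly if the activity were very weak.

The observations would therefore support the conclusion that recombinant MG207 is a phosphatase, hydrolysing a phosphate monoester in vitro at pH 8.0 in the presence of magnesium, with activity roughly proportional to enzyme over the range tested. They would not establish a magnesium requirement, identify the natural substrate or show that it acts on phosphoproteins, since many kinds of phosphatase accept this artificial substrate.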